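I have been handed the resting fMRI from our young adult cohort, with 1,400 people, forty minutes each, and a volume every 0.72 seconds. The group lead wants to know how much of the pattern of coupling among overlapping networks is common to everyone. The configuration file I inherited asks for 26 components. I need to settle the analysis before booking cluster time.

My instinct is that fewer edges should be steadier, but that assumes each component has one signal. Broad networks hold several. If I squeeze them together, I may invent edges and then report them as individual differences.

So I'll run stochastic PROFUMO at 100 and 150 as well as 26. It should keep the big networks and lay finer modes over them, leaving sparser matrices that resemble each other much more.

Asking for 150 doesn't mean getting 150, though. The classic version can prune down to around 40, and I can't rely on the version change alone. I'll avoid subject-level SVD, smooth evenly to about 5 mm FWHM, and tally real modes for the group and each person. Subject-to-group map correlations under 0.1 will flag noise, and those over 0.99 will flag reversion to the prior.

Then I'll take Tikhonov partial correlations at 0.01, apply atanh, and correlate people's upper triangles. Agreement isn't accuracy, so I'll also regress out fresh time courses without the group prior and see whether the gain persists.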